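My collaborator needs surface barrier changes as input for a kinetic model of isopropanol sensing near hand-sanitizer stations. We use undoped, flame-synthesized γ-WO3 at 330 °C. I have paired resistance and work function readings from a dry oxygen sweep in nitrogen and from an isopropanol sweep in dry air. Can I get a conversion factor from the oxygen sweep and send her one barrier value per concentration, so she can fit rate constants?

Her rate constants could inherit an arbitrary factor. On this oxide, oxygen sweeps can trace a non-monotonic curve, perhaps through molecular adsorption. That isn't firmly established, so verify yours: resistance and work function should both increase reversibly, giving a straight ln R versus φ plot.

Failing that, take no factor from it. Use the isopropanol sweep, if linear, to find m in ln(R/R_air) = Δφ/(mkT). Because that slope may include dipole effects, send barrier ranges from qΔVs = m_ref·kT·ln(R/R_air), trying plausible m_ref values including one and your fitted m. Have her refit across the range.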